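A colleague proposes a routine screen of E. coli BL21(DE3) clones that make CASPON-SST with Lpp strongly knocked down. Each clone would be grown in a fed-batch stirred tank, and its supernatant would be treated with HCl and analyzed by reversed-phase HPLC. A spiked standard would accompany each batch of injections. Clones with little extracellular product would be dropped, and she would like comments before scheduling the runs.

This screen could discard productive clones as failures. In these reactor cultures, acid treatment and HPLC often miss nearly all the released peptide, even while spiked standard gives clear peaks.

From the first run, she should quantify unacidified, unfiltered supernatant by Tricine SDS-PAGE against purified standards, with an uninduced knockdown control to reveal host bands. Micrograms of intact peptide, read within the linear range, divided by microliters of original supernatant loaded gives g/L. Until HPLC matches those values on actual reactor samples, she should keep or drop clones by their gel titers.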